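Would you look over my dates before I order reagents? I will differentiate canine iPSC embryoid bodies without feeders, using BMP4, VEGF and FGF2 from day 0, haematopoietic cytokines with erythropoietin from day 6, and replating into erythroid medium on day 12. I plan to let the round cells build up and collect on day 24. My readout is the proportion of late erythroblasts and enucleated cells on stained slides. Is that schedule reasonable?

Your dates are right. A late collection is a mistake in these cultures when someone needs CD34+CD45+ cells, which are mostly a day 6–7 population and escape detection by day 9. You are scoring late erythroblasts and enucleation, and those require the extra time.

Expect round cells to be most numerous near day 18 and almost all erythroid, with late erythroblasts by day 24. Few will lose their nuclei, so score enough cells to estimate a small proportion. Replate on day 12 and make your slides on day 24 as intended.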